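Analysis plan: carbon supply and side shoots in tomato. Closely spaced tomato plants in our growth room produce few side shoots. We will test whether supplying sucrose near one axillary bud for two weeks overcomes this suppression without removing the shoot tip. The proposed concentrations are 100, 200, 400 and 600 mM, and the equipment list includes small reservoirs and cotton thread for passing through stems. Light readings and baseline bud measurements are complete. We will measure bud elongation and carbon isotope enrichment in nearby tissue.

Delivery will depend on concentration. Sugar solutions at or above 300 mM can form crystals on cotton wicks despite precautions against drying. A flat response at high doses could then reflect failed delivery. We will therefore retain 400 and 600 mM but supply them through the rachis, the main stalk of the compound leaf.

For these doses, 137 and 205 g/L respectively, we will secure a filled 1.5 mL tube next to the target node's leaf. We will leave only the two leaflets closest to the stem and submerge the newly cut rachis end without delay. Refills will keep it under the surface. On day seven, we will remove a further 0.5 cm and return it to the liquid immediately, recutting earlier if tube weights, corrected with an evaporation blank, indicate stalled uptake.

The 100 and 200 mM groups will receive wicks through a 0.5 mm hole about 5 mm under the node. We will inspect these for crystals, since the limit probably shifts with humidity and sealing.

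This guidance comes from a single rose cultivar, so a tomato pilot will first check leaf health and uptake through day fourteen. It will also check that mannitol is a suitable osmotic control and that wick-fed benzylaminopurine, at 50–500 µM, works as a positive control.

To verify delivery, additional plants will receive about 3% of their sucrose as ¹³C-sucrose. We will sample the bud, its internode and both adjacent internodes after four and eight days. From the ¹³C:¹²C ratio R, we will calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, using water-fed plants as the baseline. Only enrichment in the bud itself will count as import.

Elongation will be compared with osmotically matched controls fed by the same route. The routes injure plants differently and will not share a dose-response curve. Any negative conclusion will require confirmed delivery and responsive positive controls, and will apply only to our lighting.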